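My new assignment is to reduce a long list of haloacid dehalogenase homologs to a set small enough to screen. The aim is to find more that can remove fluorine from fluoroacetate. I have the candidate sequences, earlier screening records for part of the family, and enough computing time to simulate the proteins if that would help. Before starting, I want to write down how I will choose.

Each screening record arises when someone expresses an entire protein, supplies substrate, and measures fluoride. The outcome therefore reflects the whole chain, including C-terminal residues that influence specificity from outside the active site. Reducing a protein to its simulated halide-pocket distances does not separate defluorinators from the rest, and the trait does not follow clean clades either. I can save the simulation time.

Instead, I will put the confirmed positives, confirmed negatives, and candidates into one untrimmed, structure-aware alignment. After deleting constant columns, I will encode each residue choice as a zero-or-one feature and train a random forest with 1,000 trees. Close relatives and mutants must stay together during validation, or accuracy will look too good. Nearest-homolog prediction will be my baseline, and a diverse selection my fallback if neither works.

I will mainly screen varied candidates scoring above about 0.8. That threshold is provisional, so a few lower scorers will go in to test it. The scores apply only within this family, and mainly to fluoroacetate.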